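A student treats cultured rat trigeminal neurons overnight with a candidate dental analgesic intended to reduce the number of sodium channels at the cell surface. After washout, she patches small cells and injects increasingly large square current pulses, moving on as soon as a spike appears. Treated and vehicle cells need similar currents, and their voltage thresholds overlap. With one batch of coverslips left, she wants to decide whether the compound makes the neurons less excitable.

**1. Why can't she conclude that the compound does nothing?**

A sudden pulse can reach threshold before sodium channels inactivate, so even a depleted cell may spike once. Slow depolarization and repeated firing demand channels that stay available, which probably explains why they can expose losses that first spikes miss.

**2. What should she record from each remaining neuron?**

She needs both ramps and steps, delivered from −60 mV within an hour of washout. Each ramp lasts 1 s, with the peak growing by 10 pA until firing is reliable or it reaches 1 nA, a ceiling most pilot controls should fire below. She then finds step rheobase, the smallest effective current, using 1 s pulses in 10 pA increments, and counts spikes at one, two, three and four times that value.

**3. What if a neuron never fires to a ramp?**

Provided it still spikes to steps, that failure is a result, and discarding it would understate any effect. She should compare responding fractions with Fisher's exact test, then compare ramp rheobase with failures censored at 1 nA, and again among responders alone.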